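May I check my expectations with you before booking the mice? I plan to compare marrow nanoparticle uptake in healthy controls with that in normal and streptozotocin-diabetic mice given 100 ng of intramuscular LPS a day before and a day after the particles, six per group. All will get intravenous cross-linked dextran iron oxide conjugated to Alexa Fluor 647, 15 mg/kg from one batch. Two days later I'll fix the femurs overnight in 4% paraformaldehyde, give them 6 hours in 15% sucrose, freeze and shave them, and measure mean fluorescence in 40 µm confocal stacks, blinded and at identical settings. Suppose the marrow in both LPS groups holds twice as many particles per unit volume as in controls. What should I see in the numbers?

You should see about twice the control fluorescence in both LPS groups, with no systematic difference between the diabetic and non-diabetic mice. Normalised to controls, that is roughly 1, 2 and 2, with some scatter among the six animals.

My reasoning is that mean intensity in a fixed volume follows dye concentration, and one batch gives everyone the same dye per particle. Could the dye stop reporting the particles faithfully? It is covalently attached to a cross-linked coat, and Alexa Fluor 647 tolerates both lysosomal acidity and fixation well. Some degradation or quenching over two days is possible, but every femur has the same timing and processing, and a shared fractional loss cancels in the ratio. To erase your difference, LPS would have to halve the light from each particle, and I see no reason to expect that. Self-quenching depends mainly on dye spacing within a particle, which doubling uptake doesn't change.

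Then there is autofluorescence, but that is low in the far red, and 15 mg/kg should label marrow phagocytes brightly. For illustration, a background of 10 on top of signals of 100 and 200 would give a ratio of 1.9, so raw values may fall just short of double.

Set your common acquisition settings so that the brightest marrow isn't saturated, and average the stacks to one value per mouse. I'd go ahead and book them.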